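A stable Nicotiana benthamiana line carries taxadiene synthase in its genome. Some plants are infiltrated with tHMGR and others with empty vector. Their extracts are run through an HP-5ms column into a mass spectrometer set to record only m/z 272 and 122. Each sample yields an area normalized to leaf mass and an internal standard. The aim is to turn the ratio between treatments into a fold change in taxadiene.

The detector counts ions regardless of their source, so the area at a given mass is

A = aT + bH,

where T is taxadiene, H is any other compound in the integration window, and a and b are their response factors. This plant has such a compound. It elutes about 0.1 minute before taxadiene, shares 272, 257, 122 and 107, and rises with HMGR, especially tHMGR.

Writing 1 for tHMGR and 0 for empty vector, the measured ratio is

R = (aT₁ + bH₁) / (aT₀ + bH₀).

If taxadiene is unchanged and H₀ is small, R ≈ 1 + bH₁/(aT₀). An apparent gain thus needs no additional product. Replication only makes this biased ratio more precise, and the internal standard scales both terms equally. The remedy follows from the equation.

1. **Set T to zero.** Every plant of the line carries the synthase, so infiltrate wild-type plants with tHMGR and with empty vector. Together with the two existing groups, these show what tHMGR does by itself.
2. **Observe ions that distinguish H.** Switch to full scans over m/z 30–300 and overlay 218, 203, 175 and 147 on 272 and 122. Compare spectra across the peak, particularly its front, with reference taxadiene and the wild-type tHMGR extract.
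3. **Remove bH from the window.** Mix that extract with one from the unboosted line, and alter the oven program or column until two peaks resolve.
4. **Recalculate using only taxadiene.** Now R = T₁/T₀, provided the peak matches taxadiene's full spectrum and is missing from wild-type plants.

Subtracting the wild-type area instead leaves aT₁ + b(H₁ − H_wild-type), which equals aT₁ only if H is the same in both backgrounds. Without separation, the fold change is therefore undetermined. H has not been structurally identified and its behavior may vary, so verify the separation on your own instrument.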